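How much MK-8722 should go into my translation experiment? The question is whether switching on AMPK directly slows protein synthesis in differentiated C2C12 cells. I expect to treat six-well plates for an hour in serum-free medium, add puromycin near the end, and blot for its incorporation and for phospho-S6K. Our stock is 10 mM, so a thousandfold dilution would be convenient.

The usual approach is to use a generous dose and check that the cells remain attached, but that misses mitochondrial impairment. Your dilution gives 10 µM, which lowers respiration and mitochondrial ATP output under these conditions with no apparent loss of cells. Translation uses a great deal of energy, so a fainter puromycin smear would be ambiguous.

Make an intermediate stock and aim first for 1 µM, which leaves respiration intact. Fill one plate with vehicle, 0.1, 0.3, 1, 2.5 and 10 µM, topping up DMSO to match, and treat a spare well with phenformin to induce energy stress. After an hour, blot for phosphorylated ACC and AMPK Thr172.

Where ACC reaches its ceiling ahead of any Thr172 rise, take the earliest dose at that ceiling. Where they track each other, check oxygen consumption at the required dose. A decrease means diluting further or replacing the compound, while a steady rate supports provisional use.

Leave 10 µM out of the puromycin experiment, and use the least drug that gives strong phospho-ACC without indications of stress.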